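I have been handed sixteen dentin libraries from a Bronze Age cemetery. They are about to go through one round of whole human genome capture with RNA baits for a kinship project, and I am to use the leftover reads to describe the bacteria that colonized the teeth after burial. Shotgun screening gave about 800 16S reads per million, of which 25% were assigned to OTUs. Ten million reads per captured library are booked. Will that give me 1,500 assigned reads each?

Ordinarily I would scale up the screen, get 2,000 and say yes. That assumes the assignment rate survives capture. Even calculus can lose about half its rate, while its 16S proportion holds, its human content stays under 1% and its human fragments lengthen. Dentin tends to fare worse.

So I need N × p × r: the captured 16S count, times the shotgun assignment rate, times the ratio of captured to shotgun rates. Taking r as 0.15–0.3 for dentin, 8,000 × 0.25 × r gives only 300 to 600 reads. I should warn the team today that these teeth may yield too little to profile.

That range rests on little evidence, so I will process a few libraries identically before and after capture, logging 16S proportion and assignment rate separately. I will also check duplication before requesting more sequencing, since I could just be buying copies.

My rarefaction depth must come from assigned counts. In calculus, the surviving reads give similar phylum proportions, but for dentin I need to test that on my own pairs at equal depth.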